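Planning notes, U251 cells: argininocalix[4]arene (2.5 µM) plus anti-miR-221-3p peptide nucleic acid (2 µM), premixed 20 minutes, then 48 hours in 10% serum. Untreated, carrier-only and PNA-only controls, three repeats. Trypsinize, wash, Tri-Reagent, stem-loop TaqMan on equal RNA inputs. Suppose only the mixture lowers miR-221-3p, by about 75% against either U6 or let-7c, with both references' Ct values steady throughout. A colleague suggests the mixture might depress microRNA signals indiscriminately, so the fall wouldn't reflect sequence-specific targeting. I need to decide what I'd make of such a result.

I'll start with what my colleague's explanation predicts. If the mixture depressed microRNA signals generally, through toxicity, poor recovery or enzyme inhibition, let-7c should suffer too. A 75% fall is about two cycles, so a general effect of that size would be obvious in its raw Ct at equal RNA input. Yet let-7c is steady, as is U6, so normalization isn't concealing a shared decline. One unrelated microRNA can't establish that every other is untouched, but it does contradict indiscriminate suppression. The inactive carrier-only control also argues against the calixarene being responsible, while inactivity of PNA alone fits its poor uptake.

My other concern is what the lost signal physically represents. PNA binds its target tightly without recruiting RNase H, and bound microRNA may escape extraction or stem-loop priming without being destroyed. PNA held in endosomes or on cell surfaces could also meet its target during lysis. Very little would be needed, since micromolar PNA vastly exceeds the cellular microRNA, and the PNA-only control doesn't exclude this because less PNA stays with those cells. Trypsinizing and washing reduce the surface material but leave the internal pool. This could affect the percentage substantially, but it still requires recognition of miR-221-3p by its complementary PNA. It limits what I can say about inhibition in living cells without supporting my colleague's explanation.

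I would read the result as a carrier-dependent, selective reduction in detectable miR-221-3p, most likely through sequence-specific PNA binding. A scrambled or mismatched PNA with the same carrier would formally confirm the sequence dependence, and I would expect it to leave the signal largely unchanged. I wouldn't describe the result as 75% degradation or 75% functional inhibition. To claim functional inhibition, I would add the mixture to untreated cells at lysis to gauge carryover, and look for derepression of a miR-221 reporter or a target such as p27.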